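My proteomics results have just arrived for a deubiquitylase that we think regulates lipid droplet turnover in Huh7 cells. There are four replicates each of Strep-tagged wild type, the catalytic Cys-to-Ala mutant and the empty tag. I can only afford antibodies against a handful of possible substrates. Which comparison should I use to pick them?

Test wild type against the empty tag, and keep those hits even if the mutant misses them entirely. Start at twofold enrichment and a 5% false discovery rate, then add hits from mutant against tag. Demanding enrichment in mutant over wild type can discard substrates, probably because free ubiquitin can clog the mutated site. That explanation is unproven, so blot your eluates for ubiquitin. If strong mono- or di-ubiquitin bands appear only with the mutant, buy antibodies against consistent wild-type-only binders first, and test whether the enzyme deubiquitylates them.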